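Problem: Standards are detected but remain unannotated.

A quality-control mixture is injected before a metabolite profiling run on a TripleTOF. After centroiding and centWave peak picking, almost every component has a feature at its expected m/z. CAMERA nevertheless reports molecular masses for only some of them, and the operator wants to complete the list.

Suspect missing companion ions. The default prefilter requires three scans of intensity 100 or higher, which can exclude most adducts and fragments while passing [M+H]+. Adding adduct rules cannot help when CAMERA has nothing to pair.

Reprocess with `prefilter = c(0, 0)`, then group by retention time without a strict peak-shape cutoff. Score the result by how many standards retain the companions seen in their raw spectra. Experience with this fix is limited, and systems reporting higher intensities may not need it, so score the default too.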